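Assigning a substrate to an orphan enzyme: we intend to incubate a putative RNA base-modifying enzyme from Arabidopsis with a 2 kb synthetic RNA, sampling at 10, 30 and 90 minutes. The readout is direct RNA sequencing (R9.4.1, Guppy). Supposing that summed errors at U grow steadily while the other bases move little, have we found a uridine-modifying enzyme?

Best answer: A sum by category reflects how easily each category is misread as well as what happened to it. If the reader also blends neighbours, different changes can produce the same winner.

Your time course would support accumulating modification. However, U is this system's most error-prone base, and can take most of the increase even when C is modified, probably because the pore senses about five nucleotides together. Whether your enzyme's product does this is unknown, so you might be misannotating a cytidine enzyme.

Sequence several independent enzyme-free preparations and normalize each position against them by subtraction. Compare the bases at the 100 most increased sites with those at the bottom 100, and with the substrate's composition. Enrichment suggests the parent base. The evidence for this method is thin, and it is unreliable for 2′-O-methylation, so test it on known modifications in your own sequence.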